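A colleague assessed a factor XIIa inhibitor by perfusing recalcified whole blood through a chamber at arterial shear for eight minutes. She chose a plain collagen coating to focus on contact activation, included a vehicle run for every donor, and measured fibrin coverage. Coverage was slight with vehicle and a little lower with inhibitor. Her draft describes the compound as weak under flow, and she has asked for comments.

The donor pairing is sound, but the conclusion is premature because an inhibitor cannot remove fibrin that never formed. Leaving out tissue factor (TF) seems logical, since it can start coagulation without factor XIIa. Yet in short arterial perfusions, fibrin on immobilised TF can remain partly dependent on factor XIIa, giving the compound a larger absolute effect.

She should repeat the work with paired collagen spots, overlay the downstream one with about 500 pM TF, and treat that as her main result. The coating needs titrating until vehicle fibrin develops chiefly in the last four minutes. For each donor and spot, she should subtract inhibited from vehicle coverage, then compare those reductions with the baselines shown.

This behaviour has limited support and is not seen consistently across laboratories, so she must verify it in her chamber. Corn trypsin inhibitor (40 µg/mL at collection) and inactivated factor VIIa (1 µM) should each reduce fibrin, and work better together. If the former does nothing, TF needs adjusting. If it works and her compound does little, calling the compound weak becomes reasonable.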